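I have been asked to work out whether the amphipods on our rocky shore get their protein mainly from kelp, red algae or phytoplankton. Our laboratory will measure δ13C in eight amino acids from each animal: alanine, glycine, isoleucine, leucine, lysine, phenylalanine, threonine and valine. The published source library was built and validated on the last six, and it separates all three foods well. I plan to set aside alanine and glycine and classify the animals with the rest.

Trimming to shared amino acids would worry me if the library had to give one up. Two sources can then overlap while the classifier carries on issuing labels, and I would need to refit and check each pair. Here, though, both discarded amino acids come from the amphipod side. The library keeps all six, so its published separation describes exactly the panel I will use. I will remove alanine and glycine first, subtract each animal's mean across the remaining six, centre the references likewise, and classify as planned.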